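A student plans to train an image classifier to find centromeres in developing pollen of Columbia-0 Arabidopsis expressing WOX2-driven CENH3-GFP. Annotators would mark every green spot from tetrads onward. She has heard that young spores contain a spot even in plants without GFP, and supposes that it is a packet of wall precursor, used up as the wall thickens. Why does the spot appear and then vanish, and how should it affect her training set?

Before anyone labels an image, establish the stage at which spots can be trusted. Photograph nontransgenic and diploid reporter plants under one acquisition protocol, from tetrads to binucleate spores. A usable stage has no dot in the nontransgenic plants, five in most reporter nuclei, and more than five in none. This comparison has to be made locally, as laboratories have not all obtained the same results.

Male meiocytes, tetrad spores and newly released microspores typically contain one bright green dot. It is the plant's own fluorescence, and it disappears at the mid-uninucleate stage. Those observations do not identify the structure or explain its loss, and the wall precursor idea remains speculation. The reporter becomes visible only in late uninucleate spores. Annotators marking every spot would thus teach the software that a native dot is a centromere, and a test set labeled the same way would reward the error.

Build the data set as follows:

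1. Assign each spore a stage from its morphology and nuclei, independently of its spot count.
2. Take positive examples only from a stage that passed the comparison, using z-stacks of entire nuclei. Spores with two or three nuclei are harder to count, perhaps owing to tighter condensation of the generative and sperm nuclei.
3. Include young nontransgenic spores as negative examples, and have the software report other stages as unscorable.
4. Label only visible spots. Around one normal spore in seven shows fewer than five, most likely from overlap or incomplete reporter loading, so never force an output of five.
5. Validate on plants withheld from training, with three replicates of at least 100 spores. Compare the output with manual counts, and require no centromere calls in nontransgenic cells.
6. Repeat the initial comparison for any new accession, reporter or growth regime.

The student should test late uninucleate spores first and, if they qualify, draw her centromere labels from them alone.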